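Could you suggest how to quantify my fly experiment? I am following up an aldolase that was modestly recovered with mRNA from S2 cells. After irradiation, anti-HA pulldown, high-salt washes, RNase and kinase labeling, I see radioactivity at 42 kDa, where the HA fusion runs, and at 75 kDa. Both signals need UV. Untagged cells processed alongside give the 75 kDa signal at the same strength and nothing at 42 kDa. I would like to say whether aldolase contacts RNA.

Most people would start by scoring the expected band and treating the upper one as background, and that is right here. Off-size label can reveal a rare, strongly binding form of the bait when it depends on the tag and coincides with a minor tag-reactive species. Your upper band is just as strong in untagged cells, so it comes down independently of the fusion.

Measure the counts at 42 kDa, subtract background and normalize to the unsaturated HA signal there. That UV-dependent, tag-dependent label supports direct contact between aldolase and RNA.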